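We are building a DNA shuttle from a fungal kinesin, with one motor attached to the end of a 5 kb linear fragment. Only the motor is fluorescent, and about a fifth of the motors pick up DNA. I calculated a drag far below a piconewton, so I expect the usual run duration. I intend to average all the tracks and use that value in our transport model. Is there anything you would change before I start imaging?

Label the DNA in a second color and score colocalized runs separately, because your empty motors would swamp any change. Despite negligible drag, long DNA slows escape after detachment, probably allowing unseen rebinding that merges runs. Plan for about 1.5 times the bare duration, and record long enough to capture the tail if the mean doubles. Fit both groups with the same minimum duration, bootstrap their ratio, and put the DNA-carrying value in your model. The factor is tentative and may differ for your motor. Higher salt should shrink it if rebinding is the cause.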